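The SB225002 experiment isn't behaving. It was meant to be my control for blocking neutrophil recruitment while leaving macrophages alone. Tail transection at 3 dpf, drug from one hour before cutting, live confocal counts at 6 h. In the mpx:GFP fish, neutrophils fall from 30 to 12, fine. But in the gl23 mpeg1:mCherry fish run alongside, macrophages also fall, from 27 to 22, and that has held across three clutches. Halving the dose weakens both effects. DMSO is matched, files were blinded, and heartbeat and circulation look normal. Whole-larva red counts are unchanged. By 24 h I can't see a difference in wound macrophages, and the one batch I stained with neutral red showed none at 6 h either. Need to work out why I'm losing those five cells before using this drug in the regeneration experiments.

My first suspicion is that those five cells are neutrophils being counted as macrophages. The gl23 line can label a subset of neutrophils, and SB225002 reduces their recruitment along with the rest. You would only need five of the 18 missing neutrophils to be red, which is plausible, though the overlap needs measuring in your own fish. That would fit both effects weakening together, the gap closing after the 6 h neutrophil peak, and neutral red showing no difference, although one stained batch could easily miss a drop this small.

Cross gl23 to mpx:GFP (i114) and repeat the 6 h experiment in double transgenics, with about 20 larvae per group in each of three clutches. Acquire the channels sequentially, include single-colour controls, and score red-only, green-only and double-positive cells in individual slices. A neutrophil expressing both should have both colours throughout, whereas a macrophage that has eaten one should have a discrete green inclusion and counts as red-only. If the loss lies in the double positives, you have your answer. Count them as neutrophils and only the red-only cells as macrophages. While you wait for the cross, check whether the missing cells in your existing stacks are mainly the rounder ones.

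If red-only cells still fall, the likeliest explanation is a real, brief delay because fewer neutrophils are there to help attract macrophages, which would also fit recovery by 24 h. Less likely, the drug is acting independently of neutrophils, through Cxcr2 elsewhere or off target, as SB225002 can also disrupt microtubules. To separate these, test it in larvae whose neutrophils already cannot reach the wound, such as the mpx-driven Rac2 D57N line. A macrophage deficit in those fish with no further drop on drug points to dependence on neutrophils, while a further drop points to a separate drug effect.

I wouldn't titrate further, since halving the dose gained you no selectivity. If red-only counts hold steady, use the original dose for regeneration. Otherwise, report the early macrophage delay or switch to Rac2 D57N. Either way, confirm a key regeneration result genetically, because an effect on microtubules could slow regrowth by itself.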